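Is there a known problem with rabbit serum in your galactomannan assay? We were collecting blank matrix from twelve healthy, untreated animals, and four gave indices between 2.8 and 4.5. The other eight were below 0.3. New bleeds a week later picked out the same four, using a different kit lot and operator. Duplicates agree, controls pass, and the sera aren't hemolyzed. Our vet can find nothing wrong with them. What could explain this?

Yes, some healthy, uninfected rabbits have persistently high serum galactomannan indices, and your four fit that pattern. Your repeat bleeds make a kit fault or random contamination very unlikely. The cause isn't established, but my best bet is real circulating antigen, or something cross-reactive, absorbed from feed, hay or bedding. Platelia-type assays detect galactofuranose chains that other molds and some bacteria also make.

I'd consider these causes, in order:

1. They may be absorbing antigen from the gut. Check whether the four share a supplier, delivery, room, feed lot or supplement. Test clarified water extracts of feed, hay and bedding alongside a water blank, although a positive only shows a possible source. Better evidence is a fall on weekly bleeds over two to four weeks after changing to fresh feed and hay and paper bedding. Change the diet gradually.
2. Their serum may contain an interfering protein, such as an antibody that bridges the assay's rat antibodies. Heating with EDTA should remove most of this, so confirm that the samples really reach the specified temperature and give a clear supernatant. Then retest with a heterophile blocker. Galactomannan is heat stable, so loss of signal with blocking or proper heating points to interference.
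3. They may have a subclinical fungal infection. This is less likely in four healthy animals, but if the signal persists, ask your vet about imaging, or lung histology and culture at a scheduled necropsy.

I'd start with the husbandry records and the heating and blocking check on stored serum, which take about a day. If those are unrevealing, send two positives and two negatives for an Aspergillus antigen test using a different antibody, and ask the manufacturer about rabbit matrix.

Meanwhile, make your blank pool from the eight negatives, confirm spike recovery, and keep the positives frozen separately. Keep those four out of galactomannan response studies, where they would resemble treatment failures. Don't raise the cutoff or subtract their baseline, since high background can mask change.

Screen future study rabbits during acclimatization and again within a day before inoculation, with a preset exclusion limit such as 0.5. Read the results before randomizing, while confirmed positives can still be replaced. At your current rate, expect to screen about three rabbits for every two enrolled, though other batches may differ.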